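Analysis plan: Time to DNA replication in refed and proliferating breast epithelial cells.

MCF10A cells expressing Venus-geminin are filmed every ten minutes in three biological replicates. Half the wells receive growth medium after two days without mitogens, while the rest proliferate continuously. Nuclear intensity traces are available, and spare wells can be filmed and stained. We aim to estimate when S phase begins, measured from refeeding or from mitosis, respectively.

Entry will be defined as reporter onset plus a delay, d, measured for each condition. Onset marks APC/C-Cdh1 inactivation and approximates entry in proliferating cells. After starvation, it precedes detectable DNA synthesis by about an hour, so using it alone would bias only the refed group.

1. We will obtain onset, t0, by fitting F(t) = a + b·t + c·max(0, t − t0) around the start of each sustained rise, using identical settings throughout.
2. While many cells are entering S phase, filmed spare wells will receive EdU for 12 minutes and be fixed immediately.
3. Cells will be matched to their traces and grouped in 30-minute bins of time since onset, aiming for over 50 per bin.
4. We will take d as the time when median EdU rises and remains above that of reporter-low G1 cells.
5. We will report t0 + d minus the time of refeeding or mitosis.

Because the expected hour has limited support, we will check that replicates agree and that d is near zero in proliferating wells. The refed offset is a population estimate and will apply only to the first cycle.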